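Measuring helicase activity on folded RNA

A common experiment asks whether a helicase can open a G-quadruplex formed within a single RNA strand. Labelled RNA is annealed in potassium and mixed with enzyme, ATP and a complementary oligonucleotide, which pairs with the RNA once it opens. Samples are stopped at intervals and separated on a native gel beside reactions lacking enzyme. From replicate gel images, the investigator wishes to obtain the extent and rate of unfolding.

A trapped duplex is the same molecule whichever structure released its RNA. Since G-rich strands can form both intramolecular and intermolecular quadruplexes, the latter may supply all the product while the former stays folded. Subtracting a control does not correct this misattribution, and omitting the intermolecular band from the total inflates the estimate further. Each species must be followed separately.

1. Assign the bands. The usual order, from fastest to slowest, is intramolecular quadruplex (M), duplex (D) and intermolecular quadruplex (H). Confirm this with folded RNA alone, a duplex marker and RNA annealed in lithium, where H should diminish. A slow band seen without protein cannot be an enzyme complex.

2. Measure every lane, including time zero and controls. Calculate T = M + D + H, adding any further RNA species, and then m = M/T, d = D/T and h = H/T.

3. Plot all three fractions against time, with and without helicase.

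4. Calculate intramolecular unfolding as U(t) = 1 − m(t)/m(0), and do the same for h.

5. Test across replicates whether m declines, and whether it declines more than with trap alone. If it stays flat, report no detectable intramolecular unfolding and confirm enzyme activity on a less stable, two-tetrad quadruplex.

6. Fit each declining fraction to f(t) = c + A·exp(−kt), where c is the plateau and A the amplitude. Report k as an apparent rate beside that species' starting abundance.

7. Trace the product. The losses necessarily add up to the gain in d, so ask which species contributes it, and compare its decay rate with the rate of duplex formation.

The simpler ratio D/(D + M) is adequate when H is negligible throughout, which must be checked for every substrate. Evidence for selective unfolding of the intermolecular form is narrow, so let the band losses decide for each enzyme. The assay misses unfolding that reverses before capture, and it shows only net changes if the folded forms interconvert.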